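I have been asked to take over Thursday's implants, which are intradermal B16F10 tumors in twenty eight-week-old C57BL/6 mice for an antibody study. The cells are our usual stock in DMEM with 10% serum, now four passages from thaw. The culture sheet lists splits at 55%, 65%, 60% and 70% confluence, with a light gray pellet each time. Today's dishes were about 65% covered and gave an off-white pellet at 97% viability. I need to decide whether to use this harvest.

The check that matters most is pellet color alongside the density record, and this batch passes. I would thaw a new vial if the pellet were black, because B16F10 cells grown to 80% confluence or beyond darken, turn dendritic and form tumors poorly, even with excellent viability. These cells never got that crowded and were pale at every spin, so I can take the 97% at face value. I will keep them on ice, inject 2 × 10^5 viable cells per mouse within the hour, and measure on day 4 as usual.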